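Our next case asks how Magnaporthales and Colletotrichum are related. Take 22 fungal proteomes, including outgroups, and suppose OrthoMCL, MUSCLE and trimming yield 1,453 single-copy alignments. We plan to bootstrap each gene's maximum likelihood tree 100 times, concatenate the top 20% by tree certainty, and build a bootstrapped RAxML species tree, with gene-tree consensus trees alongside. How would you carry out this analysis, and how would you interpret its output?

Tree certainty measures how consistently a gene's bootstrap replicates favour its splits over competing ones. It responds to alignment length and informative variation, without reference to any preferred species tree. Selecting the top fifth could enrich for consistent artefacts, such as compositional bias or long-branch attraction, but changing the answer would require the same misleading signal across many of roughly 291 genes. That is unlikely for the placement of well-separated fungal orders, although short internal branches are more vulnerable. Selection and concatenation can readily give 100% bootstrap support, so agreement among genes is the more informative measure.

Horizontal transfer could also give a confident gene tree joining Magnaporthales to Colletotrichum. It would have to affect a substantial fraction of these conserved single-copy genes to dominate, which is improbable. If the groups are not close relatives, most genes will place each with its own relatives, and only a scattered minority will unite them.

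The analysis can proceed as planned. Fit a protein substitution model to each alignment, infer its tree with 100 bootstraps, and calculate tree certainty from those replicates, using relative certainty if taxon counts differ. Concatenate the best 291 or so, run a partitioned, bootstrapped RAxML analysis, and root it with the outgroups. Build extended majority-rule consensus trees from both the selected genes and all 1,453, annotating branches with internode certainty. The full-set consensus directly checks whether selection changed the branching order.

Branches shared by these trees, with high bootstrap support and good gene agreement, can be read as the species relationships, while those with internode certainty near zero remain contested. The expected result is two distinct, well-supported lineages within Sordariomycetes, with Magnaporthales nearer Ophiostomatales, Diaporthales and Sordariales, and Colletotrichum nearer Verticillium and Hypocreales, where these are sampled. They should not emerge as sister groups.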